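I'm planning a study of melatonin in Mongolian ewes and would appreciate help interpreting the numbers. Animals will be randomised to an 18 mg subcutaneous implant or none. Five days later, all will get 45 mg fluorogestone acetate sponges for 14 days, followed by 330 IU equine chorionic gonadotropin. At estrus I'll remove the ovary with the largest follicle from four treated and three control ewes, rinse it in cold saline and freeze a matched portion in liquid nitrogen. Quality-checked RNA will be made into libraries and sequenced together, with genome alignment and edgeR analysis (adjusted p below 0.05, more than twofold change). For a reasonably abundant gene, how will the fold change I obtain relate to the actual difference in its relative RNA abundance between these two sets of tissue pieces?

The quantity at issue is a gene's relative RNA abundance in the pieces actually frozen, so the question is whether anything between freezing and counting distorts one group more than the other. Extraction, library preparation and alignment all favour some transcripts, but for a given gene those biases are nearly the same across samples and cancel in the ratio. Rapid freezing, quality checks and joint processing leave little room for a group-specific error approaching twofold.

Normalisation could mislead if a few very abundant transcripts took a much larger share of reads in one group. The usual TMM normalisation in edgeR handles this, unless much of the transcriptome shifts in one direction, which is unlikely in ovaries collected at the same synchronised stage.

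The pieces may also contain different proportions of follicle wall, stroma and luteal tissue. That could change a cell-specific transcript severalfold, but it would be a real difference between the pieces, correctly measured. It matters when attributing the difference to regulation by melatonin.

For a reasonably abundant gene, the reported fold change should therefore closely match the actual difference in relative abundance, without systematic compression or inflation. A true twofold difference should read as about twofold, or a log2 value near 1, with technical error of roughly 10–20%. Counting noise and edgeR's small prior count matter little at this abundance. With four ewes against three, an accurately measured difference may still miss the adjusted significance threshold, and one near twofold may fall on either side of the cutoff.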